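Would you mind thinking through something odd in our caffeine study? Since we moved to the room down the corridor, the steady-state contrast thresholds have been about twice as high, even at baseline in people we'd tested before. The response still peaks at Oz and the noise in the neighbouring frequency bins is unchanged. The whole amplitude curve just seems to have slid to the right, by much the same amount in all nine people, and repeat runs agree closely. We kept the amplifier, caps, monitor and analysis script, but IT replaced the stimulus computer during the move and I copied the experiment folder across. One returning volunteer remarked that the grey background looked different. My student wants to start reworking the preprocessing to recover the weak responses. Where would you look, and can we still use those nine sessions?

I'd look at the display calibration first, and ask your student to leave the preprocessing alone. A uniform rightward shift with unchanged noise and topography suggests that the screen is delivering about half the contrast you request. Gamma tables and graphics settings often live outside the experiment folder, and the changed grey points the same way.

My best bet is that gamma correction is now applied twice, perhaps by both the script and the graphics settings. That would brighten the grey and roughly halve low contrasts. Simply losing the correction would usually darken the grey and increase contrast. Other candidates are an HDR or limited RGB range setting, or light falling on the screen in the new room.

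Before changing anything, save the current settings and put a photometer at the eye position. Using the experiment software and the lighting those nine people had, measure about 17 grey levels, plus the light and dark bars at every contrast step. Repeat with the lights off to separate reflections from computer settings. Check resolution, refresh rate and viewing distance too, since a finer grating could also raise thresholds. Ask IT today not to wipe the old computer, as it is your best comparison.

Then recalibrate with a single correction, match the old mean luminance and retest two returning volunteers. If their thresholds stay high despite matching stimuli, try the old computer in the new room.

The nine sessions are probably usable. Refit them against measured Michelson contrast rather than dividing the thresholds by two, and check that enough steps still rise above the noise. If mean luminance changed substantially, adaptation changed too, so include setup as a factor and report results with and without them. Caffeine comparisons made entirely on the new setup should hold up, but I'd repeat any caffeine and placebo pair that straddles the move.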